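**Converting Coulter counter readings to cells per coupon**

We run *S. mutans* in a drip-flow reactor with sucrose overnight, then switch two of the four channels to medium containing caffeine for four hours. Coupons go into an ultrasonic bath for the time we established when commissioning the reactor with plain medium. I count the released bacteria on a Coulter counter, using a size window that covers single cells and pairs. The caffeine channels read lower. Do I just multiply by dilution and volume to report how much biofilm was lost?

**Accepted answer**

Your readings arise in two stages: the bath breaks biofilm into particles, and the counter registers one pulse for each particle. Anything larger than your window is omitted. A low reading can therefore reflect either fewer cells or less complete breakup.

Caffeine makes the second explanation plausible. Within four hours it can toughen established *S. mutans* biofilms, apparently because stressed cells display GbpC, a lectin that attaches them to the surrounding glucan. Your commissioning time was never tested against such material, so reset it using treated coupons.

1. Collect coupons from both feeds. Sonicate them for one, two, three and four times the present duration, with the bath cold and tube positions consistent.
2. View at least three fields of each unfiltered suspension by transmitted light. Compute aggregated fraction = area of objects exceeding a pair ÷ total cell area. This underestimates bulky clumps.
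3. Use the shortest time that breaks up the most resistant coupons for every channel. If your bath cannot manage it, try an ice-cold cup horn at full amplitude for twelve cycles, 10 seconds on and 10 seconds off. That recipe is for a 5 mm disk in 750 µl of buffered saline, so your coupons will need their own calibration.
4. Require a similarly small aggregated fraction from both feeds, and plate controls to check that the longer exposure does no harm.
5. Recount, and only then multiply by dilution and volume.

Your old setting remains useful. If it just disperses controls, the aggregates it leaves from separate coupons indicate cohesion. Before trying another additive, grow broth cultures with and without it, add high-molecular-weight dextran to 100 µg/ml, and swirl for up to two minutes. Quicker clumping suggests toughening.

The evidence for this behavior is limited to one strain background in vitro, and glucan-poor films may not respond. Your microscope check will show whether it affects your reactor.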